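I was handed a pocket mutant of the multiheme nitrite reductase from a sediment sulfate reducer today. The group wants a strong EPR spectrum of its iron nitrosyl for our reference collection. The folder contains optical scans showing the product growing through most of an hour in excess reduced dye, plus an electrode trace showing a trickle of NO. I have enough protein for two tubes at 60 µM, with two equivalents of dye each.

Those scans come from a steady state, in which NO leaves the iron and spare dye rebuilds the complex from nitrite. My tubes will soon run out of electrons, leaving perhaps half the sites filled, or fewer. I need free NO to push the loss backward.

I'll give the enzyme 30 minutes with 2 mM nitrite and 120 µM reduced dye, anaerobically at pH 7. Then I'll freeze one tube and give the other 30 equivalents of the NO donor DEANO, from an anaerobic 20 mM stock at pH 11 or above. That one stays capped for another hour before freezing.

I mustn't hurry it. The reduction probably depends on the proximal ligand slowly letting go, in which case extra dye wouldn't speed it anyway.

Since these times aren't established for my protein, I'll first try the same ratios at 10 µM in a capped 1 mm cell and see when the heme bands settle. Finally, I'll integrate both EPR spectra against Cu-EDTA. The collection entry should say that this species may be off the catalytic cycle.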